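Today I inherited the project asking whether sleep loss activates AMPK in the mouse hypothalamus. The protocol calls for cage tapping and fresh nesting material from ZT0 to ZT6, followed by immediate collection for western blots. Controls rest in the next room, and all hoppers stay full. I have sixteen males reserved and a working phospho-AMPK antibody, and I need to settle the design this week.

AMPK senses fuel shortage, and full hoppers won't guarantee against that: mice kept up this long can end about 5% lighter. I can't borrow another lab's answer, because results are mixed, from no extra eating to twice as much or more. I'll start by measuring consumption and ZT6 weights on two baseline days and the test day.

If mine get lighter, pair-feeding won't suffice, so I'll add a fasted group free to sleep or provide supplemental food during tapping. If they eat more, I'll match intake or empty every hopper, without assuming the extra food covered their needs.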